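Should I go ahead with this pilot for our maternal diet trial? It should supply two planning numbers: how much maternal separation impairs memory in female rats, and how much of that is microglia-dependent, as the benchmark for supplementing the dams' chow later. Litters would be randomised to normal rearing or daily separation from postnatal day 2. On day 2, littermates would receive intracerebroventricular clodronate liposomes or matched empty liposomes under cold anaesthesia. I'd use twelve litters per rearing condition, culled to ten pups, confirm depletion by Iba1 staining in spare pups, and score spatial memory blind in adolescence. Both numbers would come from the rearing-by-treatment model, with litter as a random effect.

The hoped-for pattern is a separation deficit with empty liposomes that shrinks with clodronate. I could also get that shrinkage if depletion impaired the normally reared animals and left little room for further decline. The factorial design would expose this in the four group means, so I could distinguish it from a rescue. Litter randomisation and blind scoring handle the obvious biases, while Iba1 staining guards against failed depletion. Since microglia repopulate, the estimate concerns their early contribution.

What if separation appears to do very little? Females might be resilient to this protocol. But every normally reared pup has also been taken from the dam, chilled to anaesthesia and injected into the brain on day 2. That is a substantial early stress, and the needle injury and empty liposomes may themselves provoke microglia. If this already impairs memory through the same pathway, separation would add little. Alternatively, it could prime the pups and exaggerate the separation effect, giving me a convincing deficit that depends partly on surgery.

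Empty liposomes are the right comparison for clodronate, but neither arm tells me what separation does to an otherwise untouched rat, which is presumably what the diet trial will use. No model can recover that when every animal has had the procedure. The risk reaches both planning numbers, since the microglial share would be a fraction of a potentially distorted deficit.

Fortunately, litters of ten should provide about five females, more if culling favours them, so a third treatment can fit without extra litters, though it leaves fewer spares for staining.

I would go ahead only after adding randomly assigned female littermates that receive neither anaesthesia nor injection, in both rearing conditions, and take the first number from them. If their deficit resembles the empty-liposome deficit with useful precision, I would use the clodronate interaction as an approximate benchmark. If they diverge or the comparison is too noisy, I would size the diet trial on the uninjected animals and leave the microglial fraction out of its planning.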